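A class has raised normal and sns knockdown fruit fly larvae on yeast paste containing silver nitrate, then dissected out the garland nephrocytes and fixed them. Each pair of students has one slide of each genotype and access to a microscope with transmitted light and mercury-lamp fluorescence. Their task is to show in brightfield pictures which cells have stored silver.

Brightfield detects stored silver through the light it blocks. Yellowish inclusions block little, so loaded cells can appear empty. Ultraviolet light browns these inclusions permanently, which means that the picture reflects light history as well as storage. That history must therefore be both sufficient and equal. Focus in brightfield, illuminate each cluster of both genotypes through the DAPI filter for about 10 seconds with the warmed mercury lamp, then photograph in brightfield at fixed settings. The time is approximate, so confirm on a spare normal cluster that longer exposure adds no darkening.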